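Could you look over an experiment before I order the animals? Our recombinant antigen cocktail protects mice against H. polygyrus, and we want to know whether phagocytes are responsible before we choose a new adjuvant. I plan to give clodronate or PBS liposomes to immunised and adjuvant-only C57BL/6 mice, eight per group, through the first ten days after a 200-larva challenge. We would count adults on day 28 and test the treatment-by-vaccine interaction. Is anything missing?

A day 28 worm count exists only for a mouse that survives the larvae breaking out of its gut wall, around days 7–9. Phagocyte-depleted mice can bleed fatally during this infection. With clodronate, allow for losing half or more even among immunised animals, which would undermine your interaction test. The evidence is thin, and losses may vary with colony, microbiota and dose, so check locally.

Begin with a few depleted mice in each of three conditions: immunised and infected, adjuvant-only and infected, and uninfected. The last reveals harm from clodronate itself. Agree humane endpoints with your vet first, watch weight, pallor, posture and faecal blood closely on days 6–10, and examine every casualty for intestinal bleeding.

If you lose animals, schedule depleted mice and matched comparators for sampling on days 5–6. That shows larval establishment and cell recruitment, but comes too early to show expulsion. A lower dose for every group might save the late count, though it needs its own pilot.

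Most importantly, decide now that your main late comparison is immunised clodronate mice against immunised PBS-liposome mice, reported as a difference in burden with a confidence interval. It remains possible if the depleted controls are lost. Your adjuvant-only PBS-liposome mice will confirm that the challenge worked.

Calculate protection as 1 − (immunised mean / control mean), saying whenever the denominator comes from undepleted mice. Test the interaction only if all four groups remain largely intact. Put survival beside every count, label a lost group unavailable and never zero, and flag counts from a few survivors as possibly biased, including those in your immunised group.

Finally, verify depletion in the intestine and search the wall for live worms. Near-zero burdens in both immunised groups would suggest that clearance withstands depletion in the survivors. Deaths would raise the separate question of whether these cells are needed to survive infection.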